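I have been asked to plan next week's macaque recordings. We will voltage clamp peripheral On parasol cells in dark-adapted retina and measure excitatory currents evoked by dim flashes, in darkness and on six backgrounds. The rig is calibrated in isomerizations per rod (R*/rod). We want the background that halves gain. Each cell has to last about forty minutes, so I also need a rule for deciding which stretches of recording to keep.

Dark gain in these cells depends on what light they have already seen. A nonlinearity suppresses weak responses in darkness and seems to weaken after exposure, even with negligible bleaching. If I checked stability by going back to darkness, inflated responses could hide rundown or make me discard a healthy cell. Recovery is poorly quantified, so I cannot count on waiting it out.

I will therefore take all dark data first, at several flash strengths, preferably from fresh tissue. Straight afterward I will measure gain at 0.05 R*/rod/s, a working choice where weak responses are linear. I will repeat that block, with identical flashes, after every test background. Once its gain settles, any lasting shift beyond trial-to-trial uncertainty marks a stretch to exclude.

My gain will be the baseline-subtracted response divided by flash strength. To get the halving background I0, I will fit G = Gmax/(1 + I/I0) across backgrounds I. Gmax must stay free, because dark gain falls slightly short of the peak. I expect I0 around 0.08 R*/rod/s.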